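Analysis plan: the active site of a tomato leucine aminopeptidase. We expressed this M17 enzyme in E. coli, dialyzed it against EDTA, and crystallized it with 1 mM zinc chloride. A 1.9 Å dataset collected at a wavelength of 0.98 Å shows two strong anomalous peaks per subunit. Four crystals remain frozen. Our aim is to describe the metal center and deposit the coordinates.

Building two zincs straight away could put the wrong element in both sites. Manganese from E. coli can survive EDTA and resist added zinc. It also gives anomalous peaks at 0.98 Å, and zinc modeled in its place refines plausibly at about 0.8 occupancy. How often this happens is unknown, so we will test our crystals before final refinement.

We will back-soak a crystal in metal-free solution and record its X-ray fluorescence, looking for manganese at 5.90 keV and zinc at 8.64 keV. We will then collect from that crystal at 0.98 and 1.305 Å, bracketing the 1.283 Å zinc edge and keeping Friedel mates separate. Both anomalous difference maps will use the same model phases and resolution cutoff, with visible sulfur peaks for calibration.

The deciding measure will be each site's long-to-short wavelength peak ratio. About 0.2 supports zinc, about 1.6 fits manganese, and intermediate values may mean a mixture. Because iron, cobalt, nickel, and copper peaks also rise, a manganese assignment will require matching fluorescence. We will then refine the supported element.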